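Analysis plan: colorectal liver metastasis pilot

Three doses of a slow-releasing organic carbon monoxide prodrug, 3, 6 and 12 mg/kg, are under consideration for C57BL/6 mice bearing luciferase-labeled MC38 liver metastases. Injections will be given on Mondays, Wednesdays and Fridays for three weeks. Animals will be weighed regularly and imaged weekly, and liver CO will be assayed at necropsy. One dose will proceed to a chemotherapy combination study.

Every dose will be paired with its own CO-depleted control group. We will compare slopes of log imaging signal over time, accounting for repeated measurements within mice. The dose selected will be the lowest that is tolerated and slows growth by a prespecified, meaningful amount, with the slope difference's 95% confidence interval wholly below zero.

Elevated liver CO is not required. The organ's natural CO content is large and variable enough to obscure a transient therapeutic contribution. A flat result will therefore justify neither dropping a dose nor raising it.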